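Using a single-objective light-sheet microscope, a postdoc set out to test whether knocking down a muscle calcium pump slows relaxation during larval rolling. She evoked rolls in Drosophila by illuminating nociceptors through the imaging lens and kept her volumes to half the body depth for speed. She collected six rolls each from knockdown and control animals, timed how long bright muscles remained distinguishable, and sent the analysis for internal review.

This design probably contains only about one relaxation recording per genotype, and possibly none. Nociceptive input makes a larva roll toward the stimulated side, so light from the imaging lens leaves the facing muscles contracting in roughly four of five rolls. Collecting volumes does not help when they stop short of the relaxing side. Her timings mostly measure how soon muscles crowd together in the bend, which does not mark the end of their activity.

The most useful change is to evoke rolling through the downstream Goro command neurons in both genotypes, making both phases accessible. With the existing stocks, six relaxing views will take around thirty-six rolls per group.

She should then record visible phase and turning direction as separate variables, disclose all counts before filtering, and compare calcium decline only in muscles emerging from the bend.

Neither genotype is guaranteed to follow the expected ratio, which has little replication behind it, so each needs a pilot count. Lighting the far side might favor relaxing views if the imaging laser does not dominate activation, but that remains untested.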